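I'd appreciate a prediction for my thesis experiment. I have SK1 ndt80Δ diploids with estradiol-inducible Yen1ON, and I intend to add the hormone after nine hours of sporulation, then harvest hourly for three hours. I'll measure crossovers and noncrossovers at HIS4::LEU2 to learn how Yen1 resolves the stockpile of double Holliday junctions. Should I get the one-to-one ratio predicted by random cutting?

Expect induction to add more crossovers than noncrossovers. Your arrested cells will still be generating double-strand breaks, and those cause a skew you could wrongly pin on the stockpile. You should get approximately one-to-one after breakage has been switched off.

Start with a hormone-free time course. If products are still climbing, as noncrossovers normally are, put your construct into a REC104-FRB anchor-away strain and use this schedule:

1. At seven hours, when synapsis is complete in most cells, divide the culture between 1 µg/mL rapamycin, which blocks further breaks, and DMSO.
2. At eight hours, take baseline samples and divide each between 4 µM β-estradiol and vehicle.
3. Harvest through twelve hours, checking that breaks subside and products stop rising with rapamycin only.
4. Calculate new crossovers over new noncrossovers for the induced rapamycin flask. For the DMSO pair, use induced minus uninduced gains, because the noncrossover background can mask the excess.

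Show both ratios in your thesis, and base your conclusion about the stockpile on the rapamycin one.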